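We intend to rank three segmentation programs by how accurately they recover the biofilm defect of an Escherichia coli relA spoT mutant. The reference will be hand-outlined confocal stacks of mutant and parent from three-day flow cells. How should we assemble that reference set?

A program's error is its distance from the reference, so the reference must define biofilm defensibly. Such mutants can leave only residual aggregates, and a still image cannot establish attachment. Outlining everything might reward counting loose cells, while using only flushed images might omit fragile biofilm. Therefore, film and stack marked fields of both strains at growth flow, labeling drifting cells unattached. Apply one identical, much faster flush that preserves parent structures, then restack. If the hand-outlined mutant-to-parent biomass ratio barely shifts, use the unflushed set. If it drops, publish both ratios and rank the programs against each set.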